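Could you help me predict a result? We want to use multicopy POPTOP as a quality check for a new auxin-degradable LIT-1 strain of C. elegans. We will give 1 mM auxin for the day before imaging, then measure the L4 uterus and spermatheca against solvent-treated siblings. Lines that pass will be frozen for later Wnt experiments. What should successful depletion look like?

You would be judging an upstream protein by an artificial promoter downstream, with a transcription factor's nuclear level changing in between. A promoter with many sites may be sensitive to that level in a way that natural targets aren't, so the pathway diagram needn't predict its direction.

LIT-1 activates signaling partly by exporting POP-1, and the diagram says that depletion should dim the reporter. In this tissue, though, POPTOP can increase with nuclear POP-1, and a day's inactivation of temperature-sensitive LIT-1 can double or triple it. The mechanism is unproven, but I would tentatively expect brightening from your degron too. If you demand dimming, you might discard your best lines.

Experience differs from lab to lab, so check the direction with a temperature-sensitive lit-1 mutant, shifted for the final day alongside wild-type controls. Whichever way it goes, POPTOP alone won't tell you that signaling has risen or fallen.

Pass lines on other evidence. Confirm that LIT-1 disappears from the gonad, and look there for increased nuclear GFP::POP-1. Then start auxin earlier and examine the seam. The posterior/anterior POP-1 ratio in sisters should move from about 0.75 toward 1, and counts should fall below 16 per side. A bright line with those changes is behaving like one with weakened signaling.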